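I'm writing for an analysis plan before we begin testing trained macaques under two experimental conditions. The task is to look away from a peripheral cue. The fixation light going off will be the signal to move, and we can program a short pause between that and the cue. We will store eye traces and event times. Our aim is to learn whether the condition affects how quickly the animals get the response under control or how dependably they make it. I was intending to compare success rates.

A success rate cannot tell those apart. With a pause before the cue, macaques guess on their earliest movements, look mostly toward the cue about 100 ms after it appears, and then quickly recover to a stable accuracy. A condition that only hurries them can lower the score. You need accuracy as a function of time since the cue.

Begin by getting enough early responses. Turn fixation off after 1,000 ms, wait 100 ms, or occasionally 200 ms, and show the cue for 100 ms somewhere unpredictable. Mix in trials with no pause. Adjust in pilot sessions until responses cover 0–300 ms from the cue, and budget several thousand trials per animal.

Next, give each trial a processing time, equal to saccade onset minus cue onset, without discarding quick guesses. Accept first saccades within 45° of the goal as correct, treat those within 45° of the cue as errors, and list the rest separately. Plot correct / (correct + errors) in moving bins of 40 ms per monkey or 20 ms pooled. The picture is not the same in every lab, so read the timing from this plot.

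Finally, fit each condition with a curve that takes the larger of two sigmoids at every time, one dropping from 0.5 and one climbing. Time to 75% correct measures speed of recovery, the dip measures capture, and plateau height measures dependability. Bootstrap trials to put intervals on the differences.

The scientist replied, "How much can I lean on this, and what do I do if the curves won't settle?"

The expert answered, "With good coverage, it shows which part of performance changed. It won't identify the mechanism. If accuracy is still climbing at your longest times, try allowing later responses and sampling beyond 300 ms, though I can't promise that will expose a plateau. Until each condition has one, compare the portions you have measured and leave lapse rates out of the paper."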